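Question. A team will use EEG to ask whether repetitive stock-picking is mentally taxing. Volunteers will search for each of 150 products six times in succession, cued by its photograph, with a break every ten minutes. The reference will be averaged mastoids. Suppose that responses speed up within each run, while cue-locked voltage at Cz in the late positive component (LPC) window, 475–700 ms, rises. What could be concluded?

Model answer. The result gives a direction of change without identifying what changes. Since a weakening negative wave and a strengthening positive one both raise voltage, direction alone cannot show that anything has grown.

It is tempting to say that the LPC increases and that pickers buy their speed with extra effort. However, that interpretation comes from simple shapes. Object photographs can, for reasons not established, evoke a frontocentral negative slow wave in this interval, and it weakens with repetition. The team could therefore report strain that does not exist.

No conclusion about effort is yet justified. They should average over repetitions, plot Fz, Cz and Pz, and map the window. If the wave is negative, sustained and frontocentral, the rise means a smaller component. They should also score the N2 (200–250 ms) and N400 (350–450 ms) separately. If the late wave shares the N400's map and repetition pattern, it may reflect lingering familiarity effects.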